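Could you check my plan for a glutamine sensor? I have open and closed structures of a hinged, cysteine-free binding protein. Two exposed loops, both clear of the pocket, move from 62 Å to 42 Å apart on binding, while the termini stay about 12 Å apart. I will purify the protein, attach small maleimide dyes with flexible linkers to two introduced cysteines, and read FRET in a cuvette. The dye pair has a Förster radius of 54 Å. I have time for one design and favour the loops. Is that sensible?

Yes, label the loops. Ranking sites by displacement becomes unreliable when the labels are whole fluorescent proteins. Two bulky insertions can disturb folding or closure, and tightly tethered fluorescent proteins can report rotation, which makes even adjacent termini worth screening. Your labels are small dyes on flexible linkers. They add little bulk and usually rotate freely enough to average out orientation, so distance is the right guide.

1. Estimate the response from E = 1/[1 + (r/R0)^6]. With R0 = 54 Å, efficiency should rise from about 0.30 to about 0.82 on closure. The dye linkers will blur these figures, but your distances lie on either side of R0, where sensitivity is good. Dyes on the termini would give high transfer in both states.
2. Introduce one cysteine in each loop, choosing outward-facing residues. Purify the protein and remove any bound glutamine.
3. Reduce the cysteines, remove the reducing agent, and label with donor and acceptor at about pH 7. Remove free dye and measure labelling by absorbance. Random labelling also produces molecules with two donors or two acceptors, which dilute the response.
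4. Prepare donor-only and acceptor-only samples. Use them to correct for bleed-through and direct acceptor excitation, and to check that glutamine does not alter either dye's brightness. Low fluorescence anisotropy in these samples supports the assumption of free rotation.
5. Excite the donor and record full emission spectra without glutamine and with a saturating amount. Expect the donor peak to fall as the acceptor peak rises. Remove the ligand to check reversibility.
6. Titrate glutamine and fit the binding curve, keeping the protein well below the dissociation constant or allowing for ligand depletion. Repeat with likely competitors, such as glutamate, and with mixtures.

Finally, calibrate in the buffer you will use for your samples.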